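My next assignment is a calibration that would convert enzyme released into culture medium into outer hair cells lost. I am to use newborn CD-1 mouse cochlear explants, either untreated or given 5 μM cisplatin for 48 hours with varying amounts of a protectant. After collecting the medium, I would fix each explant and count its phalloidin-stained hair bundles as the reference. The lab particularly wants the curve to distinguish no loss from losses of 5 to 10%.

A hair bundle can be present with no detectable cell body under it. That is the state of somewhat under one outer hair cell in ten in newborn CD-1 explants after this cisplatin exposure. My reference would call those cells intact, and the error is as large as the losses I most need to resolve. Every later conversion would inherit it.

I can't shift the curve by a constant, because I have no grounds for assuming the same share at each protectant level.

I'll fix and permeabilize every explant, label bundles with 1:200 Texas red X phalloidin, and label bodies with 1:1000 rabbit anti-myosin VIIa followed by 1:500 Alexa Fluor 488 anti-rabbit. Then I'll focus through equal lengths at matched positions and count only cells showing both, untreated controls included.

Fractional loss will be 1 − (explant count / mean untreated count). This excludes the bodiless bundles, though it isn't proven to track true survival better. I'll fit enzyme release against that value and label the axis "loss of cells with bundle and body."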